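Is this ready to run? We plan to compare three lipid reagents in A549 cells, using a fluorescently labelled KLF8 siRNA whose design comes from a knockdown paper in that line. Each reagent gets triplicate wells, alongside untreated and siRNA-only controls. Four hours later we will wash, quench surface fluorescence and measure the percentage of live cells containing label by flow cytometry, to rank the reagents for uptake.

An inherited pairing of gene and cell line always makes me ask whether the target is really there, since relative validation can conceal a tiny baseline. Indeed, untreated A549 has almost no KLF8 mRNA. A functional knockdown would probably yield nothing or an off-target effect, and would need a line chosen for its expression.

For that to spoil an experiment, though, the readout must depend on losing the target. Yours counts cells that have taken in a dye, and lipid complexes enter whether or not a matching transcript awaits them. KLF8 may well be missing, but that cannot change your ranking. Go ahead with these cells and this siRNA, set the gate on your controls, and compare uptake as planned.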